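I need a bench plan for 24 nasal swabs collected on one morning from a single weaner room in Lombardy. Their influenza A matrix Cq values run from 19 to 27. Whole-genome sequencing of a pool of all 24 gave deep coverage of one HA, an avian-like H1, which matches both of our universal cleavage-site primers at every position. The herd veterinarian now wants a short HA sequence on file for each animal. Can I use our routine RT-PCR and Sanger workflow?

Yes, your routine workflow suits these samples. Universal HA primers become a concern when they were validated mainly on bird viruses and fit the local swine lineages poorly. Even strong swabs can then fail, and a pool containing one pair per lineage is the remedy. Here, the HA recovered from these very swabs matches both primers throughout, so there is no mismatch for a new design to correct.

1. Amplify each extract with your universal pair under its established conditions. Include a positive control, an extraction blank and a no-template control.
2. Check for a band of the expected size, purify it and sequence both strands.
3. Compare each read with the pooled HA sequence and with lineage references. Expect identical or nearly identical reads from animals sharing a room.
4. If an occasional sample fails, check RNA quality and inhibition, then repeat it.

Your Cq values suggest ample template. Report subtype and lineage for each animal, and use the full-length HA you already have for any finer clade assignment.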